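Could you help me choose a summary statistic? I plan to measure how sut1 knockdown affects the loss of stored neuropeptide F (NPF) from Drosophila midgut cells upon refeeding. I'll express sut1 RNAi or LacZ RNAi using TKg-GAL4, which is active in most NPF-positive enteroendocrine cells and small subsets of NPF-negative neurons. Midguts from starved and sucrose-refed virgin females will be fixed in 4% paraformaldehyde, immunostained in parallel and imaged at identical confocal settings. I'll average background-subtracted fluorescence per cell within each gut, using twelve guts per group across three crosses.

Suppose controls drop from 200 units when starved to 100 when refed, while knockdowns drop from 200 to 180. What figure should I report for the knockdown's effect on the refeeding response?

Let's put the two changes on the board. Controls lose 100 of 200 units, or 50%, and knockdowns lose 20 of 200, or 10%. The starting values match, so absolute and proportional comparisons agree.

Now we ask what else each ingredient does. The driver also delivers RNAi to some neurons, and their being NPF-negative doesn't protect them from losing sut1. To explain our result, those few cells would have to depend on Sut1 and control most of the gut's response, perhaps by changing how much the fly eats. That is possible, but less likely than a sugar transporter acting in the sugar-exposed cells we are measuring. It bears on where Sut1 acts, while leaving the size of the knockdown's effect intact. Checking sucrose intake and blocking neuronal GAL4 with nSyb-GAL80 would support a gut-specific claim.

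Next come the sucrose and the handling. Sucrose stretches the gut and changes its osmotic load, dissection could release some peptide, paraformaldehyde masks some epitopes, and antibodies and mounting medium affect brightness. Could these manufacture the difference? They would have to act very differently on the two genotypes, and only after refeeding. With parallel processing, LacZ controlling for RNAi expression and equal starved signals, that is unlikely. We just need unsaturated images of the same gut region, with dim cells included.

So we report that sut1 knockdown reduced the refeeding-induced loss of NPF staining by 80%, calculated as 1 − 20/100. Beside it we give the underlying drops, 50% versus 10%, and the genotype-by-feeding interaction of 80 units with its confidence interval, using guts as the units and accounting for cross. We describe this as loss of stored NPF signal, since staining reflects synthesis and degradation as well as secretion.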